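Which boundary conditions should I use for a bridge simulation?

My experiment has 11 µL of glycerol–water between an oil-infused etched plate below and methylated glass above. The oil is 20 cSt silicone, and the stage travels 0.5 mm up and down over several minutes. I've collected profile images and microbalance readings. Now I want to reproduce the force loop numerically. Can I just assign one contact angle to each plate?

Best answer: Use angles measured at each height, and allow for a pinning oil ridge on the glass. Oil can coat the bridge and reach the upper plate, but chemical similarity does not guarantee a lubricating film there. The infused texture retains such a film, whereas plain glass may be only partly wetted. A single angle, or even the dry advancing and receding pair, can badly understate the range.

Start with your images, as they matter most. Plot radius and angle against height for both ends. Expect the lower contact line to do nearly all the moving at an almost constant angle. The upper one barely shifts, and its angle traces a sloping loop with no plateaus, about twice as wide in angle as the dry range.

Next, test the cause. Pump a sessile drop up and down on the glass, both before and after oil gets to it. Widening indicates ridge pinning. Estimate the oil's contact angle on that glass, and run a bridge with dyed oil, since your camera may miss the ridge itself.

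Then obtain γ from a cloaked pendant drop. The clean liquid's tension would be too high.

Build the model with a small ridge at each plate, using

γ cos θ = γog cos θog − γod cos θod.

Here θ is the apparent angle, og denotes oil–gas, od denotes oil–drop, and the oil angles are taken through the oil at the plate. Solve for θod height by height. Don't zero both oil angles on the glass, because that builds in complete lubrication.

Finally, compare your balance readings with

F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂),

where R is the contact radius and R₁ and R₂ are the signed principal curvature radii at that plate.

Agreement won't prove the ridge exists, since measured angles are inputs. Support is indirect and limited to one material combination, and fast motion may behave differently.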